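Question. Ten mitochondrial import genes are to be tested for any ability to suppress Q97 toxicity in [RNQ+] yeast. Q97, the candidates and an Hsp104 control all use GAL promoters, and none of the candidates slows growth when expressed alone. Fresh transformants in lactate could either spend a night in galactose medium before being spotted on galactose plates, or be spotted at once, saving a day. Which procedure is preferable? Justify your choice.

Model answer. Toxicity from overexpressing the candidates can be set aside, as none impairs growth by itself. The important feature is that a damaging process and the process opposing it are triggered by the same signal. In any such race, an effective but slow opponent can lose in most individuals, so that its successes look like rare accidents.

The fast process here is Q97 aggregation, which reaches nearly all expressing cells in six hours. The slow one is suppression by a newly induced gene. With immediate spotting, even Hsp104 can produce only scattered colonies, easily dismissed as spontaneous escapers. The quicker procedure is therefore biased toward false negatives.

The overnight route is preferable. It is an empirical property of this system that preinduced suppressors give robust, uniform spots, whereas empty vector and inactive genes remain inhibited. The likely explanation is that Rnq1 seeds are progressively lost and protected cells take over the culture.

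Part of each culture should go into selective 2% galactose overnight, with the remainder kept in lactate. Both sets are then adjusted to equal density and spotted in tenfold dilutions on galactose and glucose. A hit is reproducible, even growth beyond preinduced vector, confirmed by retransformation and continued Q97 expression. Isolated colonies in the lactate set should be counted too, because their recurrence with a candidate, and not with vector, supports suppression.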